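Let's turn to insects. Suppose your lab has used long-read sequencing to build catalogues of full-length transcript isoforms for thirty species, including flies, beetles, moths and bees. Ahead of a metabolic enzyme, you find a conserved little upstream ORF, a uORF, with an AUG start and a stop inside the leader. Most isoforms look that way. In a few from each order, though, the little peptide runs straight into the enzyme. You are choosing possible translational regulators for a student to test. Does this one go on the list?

A quick verdict of "just part of the enzyme" could throw away a real regulator. Long reads can convince you that fused isoforms exist, but they cannot tell you what the separate isoforms do. Genes with regulatory uORFs make fused splice variants too. In plants, the regulatory uORF of S-adenosylmethionine decarboxylase is fused in up to about a quarter of homologous transcripts, across distant lineages.

So count. Search your transcript catalogues with the uORF using tBLASTx, with E-values up to 2000, since the query is tiny. Keep transcripts whose largest ORF also matches the enzyme in frame at E below 0.1. If the uORF match falls inside that largest ORF, in any frame, call it fused. Otherwise, call it separate. With at least ten transcripts, divide fused by fused plus separate.

Now comes the part that matters most. Put known insect regulatory uORFs through the same pipeline, and choose a cutoff that keeps them. For plants, we set aside ratios of 0.3 and above, but you have changed both the organisms and the way transcripts were collected. Even the plant figure has no measured error rates, and its margin rests on one family. If you have few known regulators, call your cutoff provisional. Anything just beneath it is unresolved and worth your student's time.

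Then ask for the same peptide region in at least three orders, and a median pairwise Ka/Ks under 0.5, with one sequence per order. That supports constraint in either role. Look through protein databases and splice annotations, and label widespread fusions ambiguous.

Finally, have the student build two reporters, one with the native leader and one with the conserved stretch frameshifted and the frame restored before the stop. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. If the mutant translates better, you have evidence for sequence-dependent repression. If it doesn't, you may simply be missing the triggering condition.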